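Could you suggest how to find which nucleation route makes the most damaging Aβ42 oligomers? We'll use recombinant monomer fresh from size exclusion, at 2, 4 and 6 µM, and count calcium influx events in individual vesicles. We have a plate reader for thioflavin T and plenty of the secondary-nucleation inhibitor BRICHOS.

Leftover aggregates in the stock are the usual fear, but your fresh purification deals with those. Be more wary of letting one inhibitor decide the question. A readout reports everything an inhibitor touches, and we tend to assign it all to the target we had in mind. Aminooxyacetate, given to stop bacteria making hydrogen sulfide, can even increase the gas, probably because it also blocks enzymes that consume it.

Your readout depends on both the making of oligomers and their potency. BRICHOS is known to lower both, so it would exaggerate the secondary route.

Its most sensitive population, the strongly permeabilising one, is mainly primary and is neutralised after forming. The true secondary product is only partly reduced. Treat suppression beyond the kinetic prediction as a warning, and assign origins another way. Split events into strong and weak, and sample from early lag to plateau at all three concentrations. Repeat with 2% seeds, checking that the lag largely disappears, and then with a chemically unrelated inhibitor. A primary population should precede fibril growth, dwindle with seeding and withstand that inhibitor.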